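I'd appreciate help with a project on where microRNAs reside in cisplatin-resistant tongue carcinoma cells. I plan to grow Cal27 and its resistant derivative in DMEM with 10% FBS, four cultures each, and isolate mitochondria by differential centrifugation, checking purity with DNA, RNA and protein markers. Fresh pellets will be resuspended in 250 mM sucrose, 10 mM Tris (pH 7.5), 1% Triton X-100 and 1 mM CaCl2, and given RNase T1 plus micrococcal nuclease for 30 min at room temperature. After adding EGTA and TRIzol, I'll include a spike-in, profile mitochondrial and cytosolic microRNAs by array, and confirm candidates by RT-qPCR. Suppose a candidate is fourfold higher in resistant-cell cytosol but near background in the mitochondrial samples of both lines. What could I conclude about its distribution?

The interpretation depends on whether the nucleases can reach RNA inside the mitochondria. With intact organelles they cannot, because the membranes exclude these proteins, which is why nuclease treatment normally removes only adhering RNA. Your buffer, however, contains 1% Triton X-100. That is roughly sixty times its critical micelle concentration and enough to dissolve both mitochondrial membranes. Sucrose provides osmotic support but no protection against detergent.

RNase T1 and calcium-activated micrococcal nuclease will therefore have 30 minutes to digest internal and external RNA alike. Some microRNA tightly bound to proteins such as Argonaute might survive, but its survival would reflect protein protection and say little about location. A near-background signal in both lines is what you could get whether the candidate was abundant in mitochondria or never there. Sharing the treatment does not rescue the comparison, since any real difference may have been erased.

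The planned checks will not resolve this. The spike-in goes in after digestion has stopped, RT-qPCR measures the same depleted material, and purity markers on the original pellets say nothing about subsequent losses.

Repeat the digestion in isotonic buffer without Triton, splitting each preparation into untreated, nuclease-only and nuclease-plus-Triton aliquots. A mitochondrially encoded RNA, such as 12S rRNA or MT-CO1, should survive nuclease alone and fall sharply with detergent, while a cytosolic contaminant should fall in both. A candidate that follows the mitochondrial pattern is membrane-enclosed, and testing mitoplasts would help establish whether it lies inside the inner membrane.

From the present design, you could conclude that the candidate is fourfold higher in the cytosolic fraction of resistant cells. Its mitochondrial abundance remains unknown, so you could not call it exclusively cytosolic or say that it redistributes with resistance.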